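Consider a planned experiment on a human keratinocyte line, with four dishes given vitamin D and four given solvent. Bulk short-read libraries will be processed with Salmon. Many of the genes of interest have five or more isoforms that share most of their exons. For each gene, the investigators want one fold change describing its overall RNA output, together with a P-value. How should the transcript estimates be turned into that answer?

Take a gene that yields N reads from two isoforms, whose true counts are A and B. If the quantifier credits e too many reads to the first, it takes them from the second:

estimated A = A + e, and estimated B = B − e.

Each estimate thus carries assignment noise, as does the proportion (A + e)/N. That is the difficulty in transcript usage testing, where counts can be divided by their quantification overdispersion. Simulations show a benefit for DEXSeq's gene-level error control, little for DRIMSeq, and poorer rankings for satuRn. One would start there with edgeR diffSplice on divided counts and, as outcomes vary among labs, check it using simulated reads.

The requested quantity here is overall output, so add the estimates:

(A + e) + (B − e) = N.

The error drops out, and the same holds for any number of isoforms. Reads shared between different genes can leave a remainder, but ambiguity within a gene largely cancels. Aggregate the undivided counts to genes with tximport, and carry out an ordinary differential expression analysis in edgeR or DESeq2.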